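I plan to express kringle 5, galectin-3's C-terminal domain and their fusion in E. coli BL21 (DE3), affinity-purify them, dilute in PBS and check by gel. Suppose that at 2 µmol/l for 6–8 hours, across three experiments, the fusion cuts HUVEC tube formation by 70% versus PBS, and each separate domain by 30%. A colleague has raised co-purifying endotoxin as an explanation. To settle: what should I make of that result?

I can see why endotoxin comes up: it survives affinity purification, a protein gel won't show it, and galectin-3 can bind it. But could it produce this effect? At 2 µmol/l, the fusion is roughly 55 µg/ml, which might carry anything from below one to a few hundred ng/ml of endotoxin. At those levels it mainly causes inflammatory activation of HUVECs and often leaves tube formation intact or promotes it. A 70% loss within eight hours would probably take much heavier contamination. The galectin domain alone, with similar opportunity to carry endotoxin, also inhibits much less, although preparations can differ.

I also wonder whether the fusion does more than supply both domains. Two independent 30% reductions predict 51% inhibition, and simple addition gives 60%. The observed 70% is too close to establish synergy from one concentration.

I would take the result as most likely real protein activity, with the fusion inhibiting tube formation more strongly than either domain at equal molarity. Endotoxin is an unlikely main cause, and measuring it and adding a matched amount alone would answer the colleague directly. To claim that linking the domains helps, I would compare the fusion with a mixture containing 2 µmol/l of each.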